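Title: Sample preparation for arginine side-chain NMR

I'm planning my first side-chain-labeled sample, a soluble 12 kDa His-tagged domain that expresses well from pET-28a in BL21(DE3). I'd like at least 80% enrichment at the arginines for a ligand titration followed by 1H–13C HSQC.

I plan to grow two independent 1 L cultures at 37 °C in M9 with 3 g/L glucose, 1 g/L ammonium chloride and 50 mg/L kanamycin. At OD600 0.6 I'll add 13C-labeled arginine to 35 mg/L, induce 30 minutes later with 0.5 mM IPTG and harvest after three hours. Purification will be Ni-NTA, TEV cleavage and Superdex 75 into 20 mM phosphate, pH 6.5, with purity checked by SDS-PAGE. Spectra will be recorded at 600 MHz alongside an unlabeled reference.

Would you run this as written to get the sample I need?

The main question is whether labeled arginine will still be available late in induction. BL21(DE3) makes its own arginine, but imported arginine inhibits the first biosynthetic enzyme, so a prototroph can label well while the supply lasts. Thirty minutes should be enough to turn over the internal pool. Once the supplement runs out, however, inhibition lifts quickly and the cells continue making your protein with arginine derived from unlabeled glucose.

The supplement has to feed all new host protein as well as your domain. As a rough estimate, growth from OD600 0.6 to between 2 and 2.5 adds 0.6 to 0.8 g of dry cells per liter. At roughly 50 mg of arginine per gram, that requires 30 to 40 mg, before any is diverted into polyamines. Your 35 mg leaves essentially no margin, and it supplies only about 29 mg if you weigh the hydrochloride. If induction slows growth sharply, it might suffice, but otherwise the last portion of your protein will be largely unlabeled. Neither SDS-PAGE nor a good-looking HSQC would readily expose that shortfall, and both cultures would share it.

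Scrambling worries me less. The main arginine breakdown pathway is induced by nitrogen limitation, and your ammonium chloride should outlast this growth period. The glucose should also be adequate for a three-hour induction. Phosphate at pH 6.5 and a 600 MHz instrument suit a 12 kDa domain, and carbon-bound protons avoid the exchange problems of guanidinium NH signals. I see no reason to alter the purification.

I would make one change and raise the labeled arginine to roughly 150 mg/L, added at the same point, keeping everything else as written. I am fairly confident that 35 mg/L carries a real risk of missing 80% enrichment, although I cannot say it would certainly fail. As a single precaution, compare the intact masses of the labeled protein and your unlabeled reference to confirm enrichment before committing ligand and spectrometer time.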